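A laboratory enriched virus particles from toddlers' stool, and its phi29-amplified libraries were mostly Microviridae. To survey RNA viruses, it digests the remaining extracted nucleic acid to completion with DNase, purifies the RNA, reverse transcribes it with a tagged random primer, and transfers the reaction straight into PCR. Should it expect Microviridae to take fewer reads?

A read requires a surviving template and a tag at each end. Reverse transcriptase can copy single-stranded DNA, supplying one tag, and leftover primer can supply the other during PCR. This may explain why Microviridae can dominate without phi29 or second-strand synthesis, although results differ among laboratories.

That route starts with phage DNA. Here, DNase was applied after extraction, when capsids no longer protected the genomes, so the template is gone. Expect far fewer Microviridae and proceed normally, confirming digestion with the usual quantitative PCR on an aliquot without reverse transcription.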